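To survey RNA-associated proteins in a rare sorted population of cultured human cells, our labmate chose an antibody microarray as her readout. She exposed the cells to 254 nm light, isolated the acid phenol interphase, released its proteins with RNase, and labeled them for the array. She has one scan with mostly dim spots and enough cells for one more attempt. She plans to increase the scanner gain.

Higher gain cannot restore protein that UV never captured. She should instead fix the remaining cells in 0.1% formaldehyde for 10 minutes, quench with 125 mM glycine for 5 minutes, and repeat the separation, heating the resuspended interphase at 95 °C for 20 minutes before digestion. This mild treatment recovers much more protein, whatever the detector. Selectivity has been checked only narrowly, so she should verify that known binders require RNase and that actin and histone H3 stay absent. UV is best kept for establishing direct contact afterward.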